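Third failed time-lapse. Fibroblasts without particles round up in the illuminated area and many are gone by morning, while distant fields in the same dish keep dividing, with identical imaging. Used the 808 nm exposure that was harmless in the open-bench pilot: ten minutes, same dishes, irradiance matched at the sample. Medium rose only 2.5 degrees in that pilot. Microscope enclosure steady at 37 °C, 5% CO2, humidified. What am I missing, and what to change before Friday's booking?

My best bet is local overheating from the warmer start. At 37 °C, cells are only a few degrees from damage, so tolerable power can be severalfold lower than on the bench. Although 39.5 °C for ten minutes shouldn't kill fibroblasts, a bulk reading may underestimate the illuminated spot. Next come a sharper beam hotspot through the microscope, or the laser repeating or leaking between frames.

Before Friday, run the actual sequence with a power meter at the sample to confirm the laser goes fully off, and check the beam profile. Shutter any leak and expand a peaked beam. The safe limit depends on your cells and rig, so compare 0, 10, 20, 30, 50 and 100% power at 37 °C with full power at the pilot's starting temperature, checking survival and cell counts next morning. Rescue by the cooler start implicates heat.

Use a power safely below the first that causes rounding or cell loss. If you can't test beforehand, run that power series in separate dishes on Friday, lowest first.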